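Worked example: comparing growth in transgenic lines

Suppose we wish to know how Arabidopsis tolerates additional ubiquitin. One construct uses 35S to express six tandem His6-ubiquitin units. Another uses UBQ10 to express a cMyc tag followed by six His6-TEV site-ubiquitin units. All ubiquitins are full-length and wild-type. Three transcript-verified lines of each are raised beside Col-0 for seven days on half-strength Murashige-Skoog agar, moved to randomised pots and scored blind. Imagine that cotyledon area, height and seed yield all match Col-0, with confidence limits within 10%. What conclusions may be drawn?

I first want to know what separates these plants from Col-0 besides additional ubiquitin. The tags are the obvious difference. If they prevented processing or conjugation, I could be looking at normal growth because the product was inert. But plants naturally make ubiquitin as a polyprotein, and their deubiquitinating enzymes recognise the ubiquitin fold and cut after its terminal glycine pair, tolerating almost any following sequence. Each released unit would have a normal C-terminus for activation, and short N-terminal tags are generally compatible with conjugation. The cMyc tag would sit on only the first of six units. It would take a nearly complete block to make this comparison empty, and I expect at most modest differences in efficiency.

The lines also differ from Col-0 in their insertion sites. To conceal a real growth effect, though, insertion effects would have to offset it in all six lines, under two promoters and across three traits. That is implausible, and the shared agar and transfer conditions give me no other reason to suspect an unequal comparison.

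I also wonder how much extra protein the transcripts deliver. Endogenous ubiquitin is abundant and its pool is regulated, so the proportional increase could be modest. Both promoters are strong and broadly active, making a supply of tagged ubiquitin to the relevant tissues likely. This limits what I can say about dose, but leaves the growth comparison intact.

I would conclude that Arabidopsis tolerates expression of either tagged ubiquitin construct, with any effect on cotyledon area, height and seed yield within about 10% under these conditions. The products are most likely processed and used normally. An anti-His and anti-ubiquitin blot would be needed to state how much is conjugated or how far the total pool rises, and tolerance under stress remains a separate question.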